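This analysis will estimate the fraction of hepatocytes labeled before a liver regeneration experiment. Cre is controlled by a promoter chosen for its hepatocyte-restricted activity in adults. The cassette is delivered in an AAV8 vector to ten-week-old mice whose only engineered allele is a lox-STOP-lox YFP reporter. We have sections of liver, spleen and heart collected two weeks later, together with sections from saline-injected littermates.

Adult expression misleads when inherited Cre fires in the embryo. Tnfrsf17 (BCMA), specific to antibody-secreting cells in adults, is transiently transcribed at four to eight cells, and its constitutive Cre labels everything. Inherited drivers therefore need stage-by-stage review through early post-implantation, however clean their adult direct reporters look.

These mice first received Cre at ten weeks, so the promoter's embryonic activity is irrelevant. We will proceed normally, calculating the YFP-positive percentage of HNF4α-positive hepatocytes per mouse and scoring other liver cells, spleen and heart against the saline controls.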